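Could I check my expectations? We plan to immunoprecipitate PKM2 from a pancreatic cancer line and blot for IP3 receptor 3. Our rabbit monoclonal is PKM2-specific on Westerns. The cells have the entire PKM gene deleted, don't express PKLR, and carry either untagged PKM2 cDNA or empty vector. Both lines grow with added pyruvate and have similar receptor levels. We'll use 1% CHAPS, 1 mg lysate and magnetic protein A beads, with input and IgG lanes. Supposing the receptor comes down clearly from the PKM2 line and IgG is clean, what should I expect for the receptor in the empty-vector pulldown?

Your expectation rests on whether the antibody has any route to the receptor once PKM2 is gone. The most plausible would be a related pyruvate kinase. Specificity on a Western concerns denatured protein, so an antibody could still capture native PKM1, and cells lacking only the PKM2-specific exon often make PKM1 instead. Your deletion removes the entire gene, however, and PKLR isn't expressed. The empty-vector cells therefore have no alternative isoform to act as bait, and the rescue has no tag to complicate matters.

The receptor could also come down by sticking. It is a very large membrane tetramer, and CHAPS can leave it in assemblies that cling to beads or antibody. But your clean IgG lane argues against that at this detergent concentration and lysate load, and magnetic collection avoids pelleting insoluble material. Antibody chains might obscure PKM2 near 58 kDa, but they run far below a receptor of roughly 300 kDa.

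Losing pyruvate kinase could change the cells enough to make an empty lane misleading, for instance by lowering receptor abundance. Here both lines grow with pyruvate and contain similar amounts of receptor, so there is comparable material available to capture. Their metabolism will differ, but that gives no particular reason for the receptor to start binding beads.

What remains is direct recognition of the folded receptor, or one of its partners, by this monoclonal. IgG cannot exclude that, because it has different binding sites. It would require an accidental match on an unrelated protein, though, and nothing you describe points to one. It is a small risk that your empty-vector pulldown already tests.

Expect the receptor to be absent from that pulldown, or as faint as in the IgG lane, despite a normal band in the input. I'm fairly confident of this, and would run the experiment as you have designed it. That outcome would show that recovery of the receptor depends on PKM2, whether they touch directly or through a partner.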